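To learn how long the protein CarH can preserve a highly reduced form of vitamin B12, researchers follow its oxidation without air. It decays faster in Tris than in phosphate, possibly because Tris reacts with it. Replicates agree nicely, since all share the bias. Any plentiful background ingredient can thus become part of the number being measured.

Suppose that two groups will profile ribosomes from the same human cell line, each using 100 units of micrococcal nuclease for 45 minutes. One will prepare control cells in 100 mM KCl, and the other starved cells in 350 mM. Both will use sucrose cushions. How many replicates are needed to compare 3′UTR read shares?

Each arm has its own fixed background, whose influence repetition cannot average away.

| B12 measurement | Profiling |
|---|---|
| Tris or phosphate | High or low KCl |
| Oxidation | Nuclease digestion |
| Apparent lifetime | 3′UTR share |

The direction differs, since Tris hastens loss whereas salt may slow it. Starvation could be credited with an increase that belongs to the buffer, however many replicates are run.

Remember that 3′UTR footprints resist salt but are easily digested. Their share can be greater at 350 mM than at 100 mM and drops with heavier digestion, so salt must be matched like nuclease dose. It is not a cleanup step. Published experience is mixed, so test one lysate at both concentrations. Then give both arms the same salt, dose and time, confirm comparable digestion on gradients, and choose replicate numbers from the variation that remains.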